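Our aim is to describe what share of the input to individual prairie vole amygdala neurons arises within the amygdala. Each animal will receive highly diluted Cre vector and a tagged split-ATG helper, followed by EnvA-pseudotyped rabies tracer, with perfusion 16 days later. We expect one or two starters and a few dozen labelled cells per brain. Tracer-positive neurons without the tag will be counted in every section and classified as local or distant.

An uncorrected share would exaggerate local wiring. Cre-independent TVA leakage persists with these reagents, creating tag-negative false inputs near the injection, potentially as many as the real ones.

We will therefore process several no-Cre voles identically, including the 16-day survival, and verify that distant regions are unlabelled. Their mean local count will be subtracted from experimental local counts only. The share will be corrected local/(corrected local + distant), using group means. Any conclusion must also withstand subtracting the largest control count from each vole. Animals not exceeding that count will remain included, with local labelling reported as indistinguishable from background.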